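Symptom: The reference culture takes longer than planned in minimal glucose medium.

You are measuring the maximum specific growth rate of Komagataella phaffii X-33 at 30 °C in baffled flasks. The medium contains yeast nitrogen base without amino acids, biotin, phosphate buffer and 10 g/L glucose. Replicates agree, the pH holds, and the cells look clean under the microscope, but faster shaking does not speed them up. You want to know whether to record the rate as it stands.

Likely cause: The cells are short of histidine. X-33 derives from the auxotroph GS115 and has glycine in place of the conserved cysteine at position 557 of His4. The enzyme works well enough to give colonies on dropout plates, but too poorly for full-speed growth. Every replicate shares this defect, so their agreement cannot rule it out.

Remedy: Start a new preculture containing filter-sterilized L-histidine, and use the same concentration in the main flasks. Your glucose should yield about 5 g/L dry cells. At 10–15 mg histidine per gram, they need 50–75 mg/L, so try 80 mg/L.

Confirmation: The size of the slowdown is not well established, so run replicates at 0, 80 and 160 mg/L. Read OD hourly and fit the straight portion of ln(OD) against time, leaving out the lag. If 160 mg/L gives no steeper slope than 80, record the supplemented rate with the strain and dose.

If the reference must be wild type: Switch to Y-11430 (CBS7435). Even with histidine, X-33 retains over 70 other mutations from GS115.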